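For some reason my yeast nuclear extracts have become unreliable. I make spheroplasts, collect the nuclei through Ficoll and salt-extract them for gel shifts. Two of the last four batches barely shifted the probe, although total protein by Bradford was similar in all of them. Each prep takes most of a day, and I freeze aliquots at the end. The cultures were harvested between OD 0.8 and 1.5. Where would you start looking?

I'd look first at spheroplasting. Yeast walls become more resistant to Zymolyase as cultures leave log phase, so a fixed digestion can behave quite differently at OD 0.8 and 1.5. Underdigested cells release few nuclei, while prolonged digestion encourages lysis and proteolysis. Bradford won't reveal either, because contaminating and clipped proteins still count. Check whether the bad batches were the denser cultures, then harvest at 0.8 to 1.0 and dose enzyme by pellet weight. Pretreat with 10 mM DTT, digest until the OD of a sample diluted in 1% SDS falls by 80 to 90%, and wash twice in cold sorbitol buffer.

Next comes proteolysis during extraction. Zymolyase contains protease as well as glucanase, so don't skimp on those washes, or carryover may clip your factor once the spheroplasts are lysed. Keep everything cold and add 1 mM PMSF to each buffer from the washes onward, just before use, along with pepstatin, leupeptin and benzamidine. A pep4 prb1 strain helps considerably against the yeast's own proteases if your experiment allows it.

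The third suspect is salt. Variable pellet volumes change the final concentration, so too little leaves your factor on chromatin, while excess carryover inhibits binding. Measure the pellet, bring the whole suspension to the same concentration each time (about 0.4 M NaCl or KCl is typical), and keep binding reactions at 50 to 100 mM.

Before making another prep, run a good extract, both bad ones and good plus bad mixtures with fresh probe, keeping the amount of good extract constant. If the mixtures lose the shift, suspect salt or another inhibitor and try dialysis. If they shift normally, the bad extracts lack active factor. A western for your factor and histone H3 helps here: fragments indicate proteolysis, while little intact factor suggests poor recovery. Next time, save the nuclei and extracted pellet for that blot to locate the loss.

Snap-freeze single-use aliquots in 10 to 20% glycerol and store them at −80 °C. If the preps remain erratic, try a whole-cell extract from cells ground in liquid nitrogen, which avoids spheroplasting and works for many gel shifts.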